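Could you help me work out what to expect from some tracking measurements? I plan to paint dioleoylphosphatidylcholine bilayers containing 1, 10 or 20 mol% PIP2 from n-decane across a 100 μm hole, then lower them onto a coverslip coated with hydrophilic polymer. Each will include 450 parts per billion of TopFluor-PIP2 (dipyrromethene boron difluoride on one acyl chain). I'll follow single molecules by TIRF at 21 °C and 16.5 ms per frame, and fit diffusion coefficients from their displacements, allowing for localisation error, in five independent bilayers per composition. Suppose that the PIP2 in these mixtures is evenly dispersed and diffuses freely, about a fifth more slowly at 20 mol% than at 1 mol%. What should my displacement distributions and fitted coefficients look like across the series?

Your acyl-chain dye could in principle disturb packing or encourage clumping, but only about one lipid in two million carries it. That is far too little to change the membrane or self-associate appreciably. Any small effect on the probe's own mobility should be similar across the series.

The decane and polymer also affect motion. Retained solvent tends to make painted bilayers more fluid, while close contact with the support can slow or pin the lower leaflet. A hydrated, neutral coating gives anionic PIP2 little to bind, so I would expect these to shift absolute coefficients without creating a second population or erasing the trend.

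The label also sets your spot density. Taking 450 parts per billion as a mole fraction gives roughly one probe per square micrometre across both leaflets. At an illustrative 10 μm²/s, the root-mean-square step is about 0.8 μm, so the first frames could be mislinked, clipping long steps. Single-molecule illumination should quickly thin the field by bleaching, so fit frames in which spots are several step lengths apart.

You should see one diffusing population at each composition, with zero-centred Gaussian displacements along each axis, Rayleigh-distributed step lengths and exponentially distributed squared steps. Mean squared displacement should rise linearly with lag, with an offset from localisation error and motion blur. The coefficient at 20 mol% should be about 0.8 times that at 1 mol%, for example 8 against 10 μm²/s, with 10 mol% probably in between. Because step width scales with the square root of the coefficient, the distributions will overlap heavily and narrow by only about 11%, with no distinct slow component.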